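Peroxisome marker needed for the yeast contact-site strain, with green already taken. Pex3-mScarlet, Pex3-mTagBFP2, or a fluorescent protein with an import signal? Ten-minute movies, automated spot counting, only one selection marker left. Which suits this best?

I'd use mScarlet with a C-terminal peroxisomal import signal (PTS1), preferably the faster-maturing mScarlet-I if you have it. Import concentrates the protein in the matrix, giving bright spots that are easy to count at low light. It also leaves Pex3 alone, which matters here because Pex3 binds Inp1 to tether peroxisomes at the cortex, so a tag could alter the contacts you're measuring.

Integrate a single copy at a neutral locus using your last marker, since plasmid copy variation makes thresholding unreliable. A moderate constitutive promoter such as ADH1 is a good start. Put the signal at the very end of the protein, directly before the stop codon, and drop to a weaker promoter if you see cytosolic haze. If you might need another modification, use a loxP-flanked marker so you can recover it.

Pex3-mScarlet is the better choice if your mutants or conditions impair matrix import, or if you need to mark the membrane itself. Expect dimmer spots, and check peroxisome number and inheritance before relying on it. I'd skip Pex3-mTagBFP2 unless red is needed for something else, because repeated violet illumination stresses cells and the background is higher. Yeast mTagBFP2 fusions can also show a spurious plasma membrane rim on some days, so if you use it, check that the detector isn't counting that as cortical spots.

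For the movies, start with stacks through the whole cell at 0.3 to 0.4 µm spacing, 50 to 100 ms exposures, and one stack every 10 to 15 seconds. Take both colours at each plane, since peroxisomes can move between separate stacks, and measure the channel offset with multicolour beads. Log-phase cells in glucose usually have a handful of peroxisomes, whereas oleate produces more, often in clusters that are harder to separate.

Count in 3D with a Laplacian of Gaussian detector, such as TrackMate's, starting at a diameter of about 0.5 µm. Check it against 20 to 30 hand-counted cells, then keep the settings fixed. Compare the first and last frames of an untreated movie too, as a falling count usually means bleaching.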